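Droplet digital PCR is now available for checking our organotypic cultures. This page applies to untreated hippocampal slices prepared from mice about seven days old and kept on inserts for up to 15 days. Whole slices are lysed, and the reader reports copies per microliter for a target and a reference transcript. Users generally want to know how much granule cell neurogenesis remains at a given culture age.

1. **Put DCX in the target channel, and add a Hes5 assay if RNA permits.** This choice matters most. DCX reports immature neurons, Hes5 reflects the Notch signaling that maintains stem cells, and both follow the decline in untreated cultures. NeuroD1 is tempting because it marks differentiating progenitors in vivo, but its whole-slice mRNA can barely move for two weeks while production drops about 90%. Droplets count the same molecules that qPCR detects, so their precision cannot repair this.

2. **Lyse baseline slices immediately after cutting.** Collect again near days 1, 3, 7 and 15, combining four to six slices each time. Much of the change is over by day 3, so a later baseline conceals it.

3. **Normalize the concentrations.** Calculate R = target copies ÷ reference copies to correct for input, then report 100 × R ÷ mean day 0 R.

4. **Read the result as a trend.** Anticipate about half of baseline on day 3 and 20–30% later. New neurons decline further than these transcripts do, so the percentages are not production rates. Support for the figures is thin, particularly for other ages, media or reference genes.

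5. **Anchor the assay to cells.** Expose sister slices to BrdU for 48 hours from day 0 or day 7, maintain them for a further 14 days, and score cells positive for both BrdU and Prox1 per dentate area. A transcript that holds steady as counts fall has failed validation.

6. **Test other causes before blaming culture.** Fresh tissue of matching age reveals normal developmental change, and activated caspase-3 staining reveals progenitor death. If you also follow a fluorescent reporter, keep some slices unimaged to test for bleaching.

7. **Validate again before using any drug.** Anti-inflammatory treatments can uncouple DCX from other readouts, so a claim of rescue requires counts of newly born cells.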